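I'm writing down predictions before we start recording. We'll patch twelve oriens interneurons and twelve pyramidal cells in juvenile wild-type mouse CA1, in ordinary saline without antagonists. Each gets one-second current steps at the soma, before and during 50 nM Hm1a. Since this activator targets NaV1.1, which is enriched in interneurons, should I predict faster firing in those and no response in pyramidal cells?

Your prediction concerns the cells, but the result will also depend on where you push them. When an experimenter supplies drive directly to a system's output stage, changes in how it handles incoming signals may never register.

Your steps probably circumvent dendritic boosting of synaptic potentials. You may thus see no rate change in either group. The interneurons would look like a failed experiment and the pyramidal cells like a successful negative control, and both readings would be wrong.

Make synaptic spike probability your primary measure. From about −60 mV, stimulate the Schaffer collaterals ten times at 1 Hz, adjusting until four to six shocks produce a spike. At that balance, a few millivolts can convert failures. Keep the stimulus identical after adding Hm1a, and record vehicle cells on the same schedule to measure drift.

For that experiment, predict an average increase of around 0.3 in the interneurons. Although you couldn't deduce it from the distribution of NaV1.1, you should also predict that pyramidal cells will fire on more trials, even with their inhibitory input intact.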